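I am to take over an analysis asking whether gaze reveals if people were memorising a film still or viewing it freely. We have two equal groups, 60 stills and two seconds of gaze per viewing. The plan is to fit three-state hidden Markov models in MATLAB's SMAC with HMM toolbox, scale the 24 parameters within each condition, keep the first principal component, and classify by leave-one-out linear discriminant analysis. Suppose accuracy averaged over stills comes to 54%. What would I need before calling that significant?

My instinct is to fit once and permute the labels. But with this pipeline and this kind of recording, the random seed shifts mean accuracy by a few percentage points and changes whether a weak result is significant, even averaged over many stills. That could be my whole margin. Shuffling refits no model, so it would never show me this.

First, I will drop the scaling within conditions, since it uses the labels. Scaling, component and classifier must all be learned from each fold's training data.

Next comes the essential part. I will write down 10 seeds in advance and refit every model under each, because two or three could agree by luck. For every seed I will cross-validate with the real labels and with the same 2,000 shuffles, reassigning labels by participant.

Shuffled accuracy should be near 50%. If it is well above, I will inspect preprocessing, reduce the features and rerun. Its steadiness won't reassure me, since with one component its average barely moves even when the verdict does.

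If the verdicts agree and the spread is small beside my margin over chance, I will report all ten and proceed. Otherwise I will inspect stills scoring far below chance and list each seed's mean accuracy, shuffled accuracy and p value, which displays the instability without curing it.

I will also give median accuracy across stills. It is steadier, but can top 50% when the mean doesn't, so it needs its own shuffled distribution.

Reading this, my office mate asks, "Does anyone actually know why it jumps around so much?"

Partly. Different seeds give different fits, so the classifier receives different numbers. Scaling within conditions might enlarge the swings, but that is a guess, and their size without it is unsettled. I will fix the scaling, run all ten without picking a favourite, and call the result fragile if significance flips.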